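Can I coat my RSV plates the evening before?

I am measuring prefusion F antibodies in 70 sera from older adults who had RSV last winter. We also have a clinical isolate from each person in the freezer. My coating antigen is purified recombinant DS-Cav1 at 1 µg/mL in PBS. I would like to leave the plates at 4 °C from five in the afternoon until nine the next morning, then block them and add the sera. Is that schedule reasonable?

Best answer: Yes, go ahead with the overnight coat.

The time to question that schedule is when the wells contain unfixed virions of an RSV clinical isolate. Many isolates are less stable at 4 °C than at 20 °C, and a sensitive one can lose much of its prefusion F signal during a day in the refrigerator while total F looks normal. For such virions, you would coat briefly at about 20 °C unless you had shown that the isolate tolerates cold.

Your isolates never touch the plate, however. You are coating with DS-Cav1, a recombinant F engineered to hold the prefusion shape, and overnight coating at 4 °C is routine for it. The behavior of native F on virions gives you no reason to change that.

Handle the protein stock as its supplier recommends, seal the plates and refrigerate them as planned. In the morning, wash, block and add your serum dilutions. Include your usual blanks, negative serum and reference serum, along with a prefusion-specific antibody such as AM22 as an ordinary antigen control.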